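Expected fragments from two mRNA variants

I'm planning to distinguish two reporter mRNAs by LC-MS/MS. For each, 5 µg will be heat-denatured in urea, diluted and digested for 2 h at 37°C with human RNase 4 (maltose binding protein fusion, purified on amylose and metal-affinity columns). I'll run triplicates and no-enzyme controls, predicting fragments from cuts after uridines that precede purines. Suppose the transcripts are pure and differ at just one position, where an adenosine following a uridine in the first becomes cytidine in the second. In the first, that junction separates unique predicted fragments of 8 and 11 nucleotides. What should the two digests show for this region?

The instrument reports the masses and fragmentation patterns of oligonucleotides, so a cut is inferred from which pieces appear. Changing UA to UC removes a preferred RNase 4 site while leaving the flanking sites intact. If the substitution were absent, both digests would contain the same 8-mer and 11-mer.

The maltose binding protein could conceivably alter cleavage, but base preference comes from pockets in the nuclease's active site. A tethered partner is much more likely to affect rate than to reshape those pockets, and the many fragments shared by both transcripts would expose any such change.

Imperfect cleavage could also blur the contrast. A missed UA cut would give a 19-mer from the first transcript, but it would contain A and be 24.01 Da heavier than the variant product. Conversely, minor cutting at UC would give short pieces from the second transcript, but the downstream piece would be 24.01 Da lighter than its counterpart. Neither mimics the other variant, and UC cleavage would have to be nearly complete to remove the long fragment, which is unlikely given the enzyme's preference for a following purine.

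The first digest should therefore show the 8- and 11-nucleotide fragments, while the second should show predominantly one 19-nucleotide fragment in their place, with MS/MS locating the C just after the junction uridine. Other fragments should match between digests. Since no end repair is included, masses should be assigned with 5′ hydroxyls and either 2′,3′-cyclic or 3′ phosphates, which differ by 18.01 Da.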